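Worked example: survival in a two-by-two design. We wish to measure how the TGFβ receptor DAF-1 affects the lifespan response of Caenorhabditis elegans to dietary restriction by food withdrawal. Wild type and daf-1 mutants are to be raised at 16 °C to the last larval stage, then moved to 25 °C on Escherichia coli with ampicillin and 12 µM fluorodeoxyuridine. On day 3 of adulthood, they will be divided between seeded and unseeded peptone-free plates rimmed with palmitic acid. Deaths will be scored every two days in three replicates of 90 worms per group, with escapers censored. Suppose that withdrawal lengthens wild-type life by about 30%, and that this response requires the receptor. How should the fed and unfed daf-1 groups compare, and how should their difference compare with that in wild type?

Let's imagine that we got the wrong answer although the wild-type controls behaved perfectly. We would look for something affecting only the mutants. They tend to form dauers and retain eggs, so internal hatching during starvation could cancel a real benefit. However, growth at 16 °C takes them past the dauer decision before warming, and fluorodeoxyuridine prevents hatching. Bagging would have to be common to erase a 30% gain, and here it should be rare.

We might also lose unfed mutants selectively through escape. That would need heavy losses related to longevity, whereas the palmitic acid limits escape and the censoring counts would reveal an imbalance.

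Could complete withdrawal misrepresent dietary restriction generally? Different regimens can depend on different genes, but we asked specifically about withdrawal, so this only limits how far we generalise.

We therefore expect the fed and unfed daf-1 curves to lie close together, with little or no extension against about 30% in wild type. If fed wild type lived an illustrative 15 days, withdrawal would add about 4.5 days, versus roughly none in the mutant. The mutant's fed lifespan need not match wild type, so we compare the proportional gains and test the genotype-by-diet interaction.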